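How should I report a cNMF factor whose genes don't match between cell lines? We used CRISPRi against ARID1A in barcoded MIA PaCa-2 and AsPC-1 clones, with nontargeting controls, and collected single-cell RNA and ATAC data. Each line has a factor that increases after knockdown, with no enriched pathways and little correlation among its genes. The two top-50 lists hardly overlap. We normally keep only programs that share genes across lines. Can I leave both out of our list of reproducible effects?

Compare each factor with factors fitted to shuffled data before dropping it. In each line, independently permute 1,500 variable genes plus the factor's top 50 across cells, and refit at the original rank. Do this 30 times.

Score real and null factors in two ways. First, find the median cell-cell Pearson correlation across the top 20 genes, among the top 5% of cells with nonzero usage. Second, find the Spearman correlation between clones' median usage and their observed dispersion, meaning median distance to the centroid in 30 principal components, for clones with at least 20 cells. Then P = (1 + null values at least as extreme)/(1 + null factors).

Unusually low similarity with an unusually high dispersion correlation suggests that cells are switching on different genes from one another. That variability can recur through different genes in each line, so your overlap rule would miss it.

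Confirm it at matched depth and within knockdown clones, and check whether usage tracks ATAC peak entropy. The evidence for this pattern is limited, and not every line shows it, so judge each separately.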